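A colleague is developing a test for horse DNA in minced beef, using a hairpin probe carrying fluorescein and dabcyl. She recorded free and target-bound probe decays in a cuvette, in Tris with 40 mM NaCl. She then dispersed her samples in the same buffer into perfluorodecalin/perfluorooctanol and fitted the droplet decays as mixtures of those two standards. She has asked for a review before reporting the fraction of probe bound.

The usual first move is to keep the buffer identical, as she did. Here that does not make the standards transferable. Droplets in this carrier can distort a hairpin's decay at low salt, even if its cuvette decay is salt-independent. Her fit could count the distortion as more or less bound probe.

She should repeat the measurement at 150 mM NaCl, with 25 mM Tris (pH 7.5), 0.2 mM MgCl2 and 1 µM probe. The DNA extracts need this buffer too, since extracts in water would dilute the salt.

Free probe and annealed duplex should then be compared between formats and at several channel positions. Reasonable agreement means roughly 0.03 in amplitude fractions, 10–20% in hairpin lifetimes and 3% in duplex lifetime. The recommended concentration is not proven for every probe, so persistent differences call for more salt in both formats or, failing that, a better-passivating surfactant and renewed validation. She can report bound fractions after fitting the new sample decays against standards that pass.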